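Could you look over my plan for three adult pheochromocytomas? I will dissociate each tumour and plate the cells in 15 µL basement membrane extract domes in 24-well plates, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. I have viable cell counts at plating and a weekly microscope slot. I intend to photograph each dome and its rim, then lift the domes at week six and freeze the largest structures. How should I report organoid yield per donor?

Count and collect from the whole well. From about day 14, organoids can emerge outside the dome, while cells inside form a web that contracts into a dense cluster around week four. Your plan could miss the organoids and freeze that cluster instead.

1. At plating and weekly, tile the well wall to wall at 4×, through the dome's depth. Record the original dome outline.
2. Before feeding, locate attached and loose organoids. Pipette gently from a clear spot and inspect the spent medium.
3. Tally outside organoids, inside organoid-like structures and dense clusters separately, using one size threshold and excluding plated aggregates.
4. Report organoids per viable cell plated, with location and day, omitting dense clusters.
5. At harvest, keep the medium and rinse the surrounding floor before dissolving the dome. Tube clusters separately, then rescan for leftovers.

Allow five to nine weeks before first passage. Evidence for this pattern is thin, so check it against your scans, and test a thaw before relying on frozen stocks.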